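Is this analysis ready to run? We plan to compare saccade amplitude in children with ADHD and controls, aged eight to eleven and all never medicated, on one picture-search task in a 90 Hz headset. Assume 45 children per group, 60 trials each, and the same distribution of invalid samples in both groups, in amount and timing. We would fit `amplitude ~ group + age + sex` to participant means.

**Best answer:** Most people will ask about stimulants, but your children have never taken them.

A subtler issue is that amplitude can reflect the recording as well as the eye, and a score with two inputs can mislead when groups differ in the unwanted one. Slow-growing yeast, for example, add little volume before committing to division, and so seem to commit early. With headsets, the more poorly tracked group may have more saccades cut off and appear to make smaller ones.

That needs an imbalance, however, and your groups lose the same amount of data at the same moments. Neither has extra gaps to pull its mean down. Run the model as written, and report the group estimate with its confidence interval.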